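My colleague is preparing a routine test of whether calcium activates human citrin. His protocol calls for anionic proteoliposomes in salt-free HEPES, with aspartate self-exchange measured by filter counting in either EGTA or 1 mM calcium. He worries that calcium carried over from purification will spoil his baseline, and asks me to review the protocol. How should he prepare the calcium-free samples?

He should replace the calcium as well as remove it. In this system, chelation alone can abolish exchange, and calcium can restore it even without citrin's sensor domain. That reflects a cation requirement which magnesium also meets, though its physical basis is uncertain.

One workable cleanup is to treat buffers with Chelex 100 at 3 g/L before adding magnesium, incubate the protein for 30 minutes with 50 mM each of EGTA and EDTA, and desalt into detergent buffer containing 5 mM EGTA. Cleanup alone will not prevent false activation.

He should then reconstitute with 5 mM EGTA and 3 mM MgCl₂. The assay needs 20 mM HEPES at pH 7.4, 5 mM EGTA and, as a starting level, about 1.5 mM free magnesium. He can compare no added calcium with 1 mM free calcium, about 6 mM total, matching pH and free magnesium.

If transport is full without calcium and the response vanishes, he should claim no regulation. He should credit the sensor only for stimulation that survives more magnesium and is missing from an active sensor-free construct.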